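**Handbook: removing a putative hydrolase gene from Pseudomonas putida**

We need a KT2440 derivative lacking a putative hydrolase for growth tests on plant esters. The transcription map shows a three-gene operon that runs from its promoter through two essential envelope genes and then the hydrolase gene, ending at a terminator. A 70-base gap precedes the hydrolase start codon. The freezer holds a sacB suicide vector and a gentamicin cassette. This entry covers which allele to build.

Build the usual unmarked in-frame deletion.

1. Check what lies downstream. An in-frame deletion can be unrecoverable when essential genes follow the target, because it may remove an internal promoter or destabilize their transcript. That arrangement can call for a retained resistance cassette whose promoter faces those genes. Here both essential genes come first and the target ends the operon, so a cassette would have nothing to sustain.
2. Join flanking arms of about 700 bases each in the sacB vector, keeping a few terminal codons in frame. Equal arms give the two crossover outcomes similar chances.
3. Leave the preceding gene and the terminator intact, so that the transcript ends normally.
4. Select integrants, grow them without antibiotic, and plate on sucrose to select for vector loss.
5. Screen about 16 colonies with primers outside the arms. If the deletion has no fitness cost, ideally about half will carry it.
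6. Confirm vector loss and sequence the junction. Complement any growth defect with the hydrolase gene alone to exclude unrelated mutations.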